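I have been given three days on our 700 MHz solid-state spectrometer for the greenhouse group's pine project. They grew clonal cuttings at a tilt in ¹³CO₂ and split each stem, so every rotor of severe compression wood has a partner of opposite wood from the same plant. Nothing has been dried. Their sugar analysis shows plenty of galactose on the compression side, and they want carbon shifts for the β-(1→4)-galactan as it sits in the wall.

My habit from primary walls is direct-polarisation INADEQUATE with fast recycling, but that relies on galactan moving freely. In compression wood it is fairly immobile and disordered even when fresh, so I would get broad fragments under cellulose. Our magnet won't rescue that, because a spread of shifts caused by disorder stays just as wide in ppm.

I need spin diffusion to show me the whole residue from C4. I'll record cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra identically on both partners, mixing for 30 ms to keep transfer mostly within a residue. Then I'll pull slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose.

The galactan-poor partner supplies my background, so at each shift I'll calculate compression slice − k × opposite slice. I'll set k by matching cellulose C4 at 89 ppm, then vary it and keep only peaks that stay put.

That mixing time suits 600 MHz and 12 kHz spinning, so at our field I should check that each difference still holds a complete galactose pattern.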